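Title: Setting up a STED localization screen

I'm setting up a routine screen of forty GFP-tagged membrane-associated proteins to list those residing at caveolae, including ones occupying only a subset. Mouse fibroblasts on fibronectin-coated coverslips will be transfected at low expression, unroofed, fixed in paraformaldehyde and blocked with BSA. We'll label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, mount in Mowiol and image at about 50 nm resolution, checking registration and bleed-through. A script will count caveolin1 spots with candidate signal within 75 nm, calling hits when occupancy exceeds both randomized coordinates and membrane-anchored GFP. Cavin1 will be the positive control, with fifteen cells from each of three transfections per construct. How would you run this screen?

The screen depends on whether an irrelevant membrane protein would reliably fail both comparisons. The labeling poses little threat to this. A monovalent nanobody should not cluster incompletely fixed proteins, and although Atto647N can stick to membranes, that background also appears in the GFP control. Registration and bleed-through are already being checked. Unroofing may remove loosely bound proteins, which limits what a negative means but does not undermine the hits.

What kind of irrelevant protein could pass both? The comparisons represent signal that is scattered randomly or spread evenly over the membrane, but many membrane-associated proteins concentrate on structures of their own. If one of those structures tends to sit beside caveolae, its proteins will be near caveolin1 more often than chance predicts. Clathrin pits and lattices are an obvious concern, since they are plentiful on the bottom membrane of a fibroblast and often adjoin caveolae. With a caveola's radius at roughly 40 to 50 nm and the image blurred by about 50 nm, signal from a neighboring clathrin rim can easily land within 75 nm of its center.

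Shuffling coordinates erases that adjacency, and membrane-anchored GFP does not follow clathrin, so an endocytic protein risks being called a reproducible hit on a minority of caveolae. That is just how a true subset resident would look. Cavin1 cannot expose the error, and a higher threshold would discard the residents too. We need to see where the clathrin is.

I would therefore label clathrin heavy chain as a third STED color in every sample, and recalculate occupancy for caveolae more than about 100 to 150 nm from any clathrin edge, varying this approximate cutoff. A candidate makes the list only if its enrichment persists there, while overlap confined to caveolae beside clathrin remains unproven.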